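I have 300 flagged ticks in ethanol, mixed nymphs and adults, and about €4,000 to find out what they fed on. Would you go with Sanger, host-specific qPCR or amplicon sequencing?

I'd go with host-specific qPCR. The last meal in a flagged tick is months old and badly degraded, so sensitivity matters most. Use published assays with short targets, ideally retrotransposon repeats, for six to eight likely hosts or groups, such as mice, voles, shrews, squirrels, deer and birds. You will only find hosts you test for.

At about €13 per tick, this is feasible in house. Allow roughly €1,000 for extraction, €2,000 for multiplexed qPCR and €1,000 for a pilot and repeats. Try 30 to 40 ticks first, and expect perhaps half to give a call, though this varies widely.

Amplicon sequencing of a roughly 100 bp 12S or 16S fragment is better if the hosts are poorly known or you need bird species. It needs a human blocking primer, replicate PCRs and probably a shared run to fit your budget. I'd keep Sanger for confirming selected positives, because it struggles with scarce or mixed templates.

Wash each tick briefly in 0.5% hypochlorite, rinse, dry, crush and extract individually, eluting in 30 to 50 µl. Include a blank per dozen ticks, and check each assay against tick, human and other host DNA. Analyse the stages separately. Nymphs report their larval meal, but in three-host ticks such as Ixodes ricinus, even a lone call in an adult could be from either meal, since larval host DNA can survive both moults. How often is uncertain, so check any claim about nymphal hosts against nymphs collected from animals.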